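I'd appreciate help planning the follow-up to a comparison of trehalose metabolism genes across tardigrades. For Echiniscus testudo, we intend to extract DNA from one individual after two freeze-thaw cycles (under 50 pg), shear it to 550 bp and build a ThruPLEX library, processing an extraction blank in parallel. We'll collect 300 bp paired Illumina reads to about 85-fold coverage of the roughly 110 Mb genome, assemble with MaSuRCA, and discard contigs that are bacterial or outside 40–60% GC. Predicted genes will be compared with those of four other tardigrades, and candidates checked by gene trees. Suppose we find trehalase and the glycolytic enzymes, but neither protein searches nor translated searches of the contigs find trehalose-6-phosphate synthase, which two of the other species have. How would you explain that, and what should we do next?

The natural reading is that E. testudo lacks trehalose-6-phosphate synthase (TPS) and the usual route to making trehalose. Retaining trehalase is compatible with that, since it can digest dietary trehalose.

Could so little DNA leave a real gene unassembled? A 110 Mb genome weighs about 0.12 pg, so even 25 pg supplies roughly 200 copies of each locus. Library losses and amplification will make coverage uneven and may split genes, but translated searches detect fragments. Nearly the whole coding sequence would have to disappear, which is unlikely at this depth when the other enzymes are recovered.

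Next, report BUSCO completeness and duplicate rates, and extend the search to raw reads and discarded contigs, where a bacterial-looking copy would end up. Use the TPS gene tree to distinguish loss in this lineage from horizontal acquisition in the other two. Then measure trehalose by LC-MS in pooled hydrated and dried animals.

Real absence of TPS is the best explanation, and it would suggest that this species survives drying mainly through other protectants.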